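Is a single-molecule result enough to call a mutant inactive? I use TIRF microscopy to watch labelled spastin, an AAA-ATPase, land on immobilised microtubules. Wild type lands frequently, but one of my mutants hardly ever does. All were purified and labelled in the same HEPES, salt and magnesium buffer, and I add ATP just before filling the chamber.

Not yet, because single molecules also carry their purification history. Lack of nucleotide can make one AAA-ATPase variant seem inactive while concealing another's defect, and last-minute ATP may not reverse either effect. Split the cells for wild type and every mutant, then purify and label with and without 1 mM ADP throughout. Image at matched protein, ATP and final ADP concentrations, comparing against similarly prepared wild type. Landing in either condition shows that the mutant can bind. Report both, since this effect's generality is uncertain and neither preparation is automatically more physiological.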